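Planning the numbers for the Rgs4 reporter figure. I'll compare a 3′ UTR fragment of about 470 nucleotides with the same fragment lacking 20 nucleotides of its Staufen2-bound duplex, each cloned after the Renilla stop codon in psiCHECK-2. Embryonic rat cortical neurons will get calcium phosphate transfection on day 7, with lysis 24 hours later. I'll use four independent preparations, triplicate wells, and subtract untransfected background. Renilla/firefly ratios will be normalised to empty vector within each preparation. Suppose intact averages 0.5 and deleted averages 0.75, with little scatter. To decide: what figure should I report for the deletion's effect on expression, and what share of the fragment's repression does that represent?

The two requested figures have different denominators. The deletion's effect is measured against the intact fragment, while its share of repression is measured against the gap between intact and empty vector. Both are well defined here. Firefly sits on the same psiCHECK-2 plasmid as Renilla, so the ratio corrects for the variable efficiency of calcium phosphate transfection, and normalising within each preparation puts the constructs on a common scale. Removing 20 nucleotides shortens the insert by only about 4%, so length alone is an unlikely explanation for a change this large.

For expression, 0.75 divided by 0.5 is 1.5. I will report that the deletion raises reporter expression 1.5-fold, or by 50%, relative to the intact fragment.

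For repression, the intact fragment lowers expression by 50% from empty vector and the deleted fragment lowers it by 25%. The share lost is (0.75 − 0.5)/(1 − 0.5), which is one half. Treating repression as multiplicative gives about 58% on a log scale, so "about half" is a fair description either way, and the legend will state that I used the linear calculation.

I will average the triplicate wells first and treat the four preparations as the replicates. The figure will show their paired values, with a line at 1 for empty vector. I will calculate the deleted/intact ratio in each preparation and report its geometric mean and 95% confidence interval, using a paired test on the log-transformed Renilla/firefly ratios.

The results sentence will read: "Deleting 20 nucleotides of the Staufen2-bound duplex increased reporter expression 1.5-fold, from 0.50 to 0.75 of empty vector, relieving about half of the repression conferred by the Rgs4 fragment."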